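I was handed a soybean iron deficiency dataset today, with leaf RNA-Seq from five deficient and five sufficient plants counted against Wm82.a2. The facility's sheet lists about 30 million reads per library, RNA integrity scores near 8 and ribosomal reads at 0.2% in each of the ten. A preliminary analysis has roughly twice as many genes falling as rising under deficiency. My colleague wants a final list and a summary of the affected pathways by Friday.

A lopsided list from this annotation makes me ask whether one signal is being counted repeatedly. Wm82.a2 contains dozens of ribosomal DNA segments labeled as genes. When one group's libraries carry more rRNA, those models can pass the usual cutoffs as a block and swell one side of the list.

That requires a difference in rRNA content, and the sheet shows 0.2% throughout. The expected shift is the between-group ratio of f/(1−f), where f is the rRNA fraction. I have 0.002/0.998 on both sides, giving a ratio of one. Such a small share also barely affects library totals. It cannot explain this imbalance, so I will run the standard analysis.

First, I will match the sample labels to the treatment records and load raw counts with one row per locus, so that splice variants do not inflate the totals. I will drop genes with too few reads to test.

Second, I will estimate size factors in DESeq2 and view a principal component plot of variance-stabilized counts. That should reveal swapped samples, outliers or batch structure.

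Third, I will fit iron treatment, adding batch if the design calls for it. I will call genes at an adjusted P of 0.05 or less and at least a twofold change. If my colleague wants an abundance floor, it goes on the mean of whichever group is higher, so that genes switched fully on or off survive.

Fourth, I will count the rising and falling genes and test each set for pathway enrichment, using all tested genes as the background. Using the whole genome would favor anything normally expressed in leaves.

Finally, I will plot the leading genes plant by plant to confirm that no single sample drives them. If falling genes still outnumber rising ones, I will report that as part of the leaf response to iron deficiency.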